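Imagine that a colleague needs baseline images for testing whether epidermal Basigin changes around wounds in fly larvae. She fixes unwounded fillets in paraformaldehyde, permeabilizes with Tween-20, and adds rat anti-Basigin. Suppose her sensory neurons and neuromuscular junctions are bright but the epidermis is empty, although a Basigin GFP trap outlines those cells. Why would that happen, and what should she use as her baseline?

This antibody can fail to detect epidermal Basigin when fixation comes first, even as neurons and junctions stain. Her bright structures therefore cannot justify a baseline of zero, and Tween-20 alone does not bring the signal back.

Applying the antibody before fixation does reveal epidermal borders, but the reason is unsettled. Fixative may mask the epitope, or live incubation may gather sparse protein into visible clusters.

She should give unfixed fillets the primary at 1:100 in detergent-free buffer for 15 minutes at room temperature. Three PBS rinses at 3-minute intervals follow, then immediate fixation in 4% paraformaldehyde for 18 minutes, permeabilization and secondary antibody.

Resemblance to the trap pattern argues against a wholly spurious signal, though specificity remains unproven, and epidermal knockdown would test it. Live staining also misses intracellular protein in intact cells, whereas torn cells may admit antibody. She should redo the baseline live, process wounded animals identically, and compare the borders of intact cells.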